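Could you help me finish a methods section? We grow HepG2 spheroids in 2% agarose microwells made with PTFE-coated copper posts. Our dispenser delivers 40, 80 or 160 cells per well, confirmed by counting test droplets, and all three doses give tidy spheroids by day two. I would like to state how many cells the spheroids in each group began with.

Treat those doses as upper bounds for now. Extracting even coated posts can roughen non-adhesive agarose enough to strand up to about half the cells, most of them for days, above a perfectly tidy spheroid. That estimate is tentative, so check your own wells. Seed spares with fluorescent cells at each dose, and image several per casting over their entire height at your starting time. Subtract everything outside the aggregate from the delivered count, then cross-check against nuclei in early aggregates. Report seeded and starting numbers separately, with standard deviations, well numbers and timing.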